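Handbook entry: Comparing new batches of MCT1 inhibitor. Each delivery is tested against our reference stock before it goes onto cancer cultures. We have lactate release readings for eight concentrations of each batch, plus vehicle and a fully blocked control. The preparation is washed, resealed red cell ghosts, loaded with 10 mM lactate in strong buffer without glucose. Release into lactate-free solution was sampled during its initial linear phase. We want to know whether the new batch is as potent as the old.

In glycolysing cells, lactate build-up can mask inhibition and falling intracellular pH can mimic export limitation, so permeability and pH need measuring. Results there vary between labs, so check each line. These ghosts make no lactate and start with identical gradients, so initial release already tracks permeability.

1. Subtract the fully blocked rate, because some lactate crosses by other routes.
2. Divide by the corrected vehicle rate to put both batches on one scale.
3. Fit the usual dose–response curves and compare IC50 values, since agreement within assay variation indicates matching potency.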